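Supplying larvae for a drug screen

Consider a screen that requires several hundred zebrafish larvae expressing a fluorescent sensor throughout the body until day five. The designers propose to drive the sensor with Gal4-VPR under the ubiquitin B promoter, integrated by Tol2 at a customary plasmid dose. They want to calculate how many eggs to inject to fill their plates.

The number of eggs equals the larvae required divided by the fraction that remain healthy and fluorescent. With this driver, that fraction is essentially zero: Gal4-VPR protein kills the embryos by day five even at 15 pg of plasmid, below the customary dose. Scaling up cannot fill the plates.

Most embryos tolerate QF-VPR, which gives comparable early activation, although very high doses cause some toxicity. Rebuild the driver with QF-VPR, put the sensor under QUAS, and calculate egg numbers from the usable day-five fraction in a pilot that includes transposase.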